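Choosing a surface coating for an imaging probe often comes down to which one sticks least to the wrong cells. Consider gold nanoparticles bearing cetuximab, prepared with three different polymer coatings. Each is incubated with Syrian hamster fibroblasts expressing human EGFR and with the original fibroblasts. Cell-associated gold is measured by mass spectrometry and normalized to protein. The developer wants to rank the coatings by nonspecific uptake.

A ranking based on the original fibroblasts could penalize the coating that displays its antibody best. Those cells lack human EGFR, but they may carry hamster EGFR that captures the probe. Cetuximab's failure to bind the mouse receptor does not settle its behavior in other rodents.

For every coating, expose both lines to vehicle, probe, and probe with excess free cetuximab. Start the competitor an hour ahead, leave it in, and raise its concentration until inhibition levels off. Subtract the vehicle reading to obtain the unblocked value U and blocked value B. Rank the coatings by B, and report U − B as receptor-dependent uptake within each line.

Even a faint fibroblast signal deserves this test, because if most of it is blockable, nonspecific uptake has been overstated severalfold or more. An isotype antibody should have no effect, and B should approach the uptake of gold bearing an irrelevant antibody.

Support for hamster cross-recognition is narrow and comes from another kind of agent. Measure the blockable share yourself, stain the fibroblasts, and use knockdown to establish the cause.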